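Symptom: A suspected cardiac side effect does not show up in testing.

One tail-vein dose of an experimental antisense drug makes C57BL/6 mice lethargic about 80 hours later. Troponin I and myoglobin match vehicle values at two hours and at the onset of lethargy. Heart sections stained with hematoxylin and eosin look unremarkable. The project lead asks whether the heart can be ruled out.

Likely cause: The bleeds may have fallen on either side of the release. Markers can climb during the outwardly healthy days and subside before lethargy, leaving damage that light microscopy misses. The heart cannot yet be excluded.

Remedy: Repeat with groups at roughly 24 and 48 hours, adding 6–8 hours if numbers permit. Give each its own vehicle group, bled the same way. Keep both main times, because troponin fades after 36 hours in some hands and persists at 48 in others. Confirm the pattern for your drug by sampling intermediate times.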